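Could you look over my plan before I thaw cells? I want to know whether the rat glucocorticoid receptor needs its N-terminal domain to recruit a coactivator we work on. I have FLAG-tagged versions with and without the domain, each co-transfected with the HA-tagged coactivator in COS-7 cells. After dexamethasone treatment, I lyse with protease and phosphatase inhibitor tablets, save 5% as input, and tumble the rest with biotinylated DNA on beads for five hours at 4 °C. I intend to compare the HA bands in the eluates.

The change I would make first is to protect the receptor during those five hours. Your tablets do little against the proteasome, and a deletion can expose a region that invites degradation even in the cold. You would see less coactivator and blame the missing domain, while your early input looked normal.

1. Keep the tablets, and dilute 10 mg/mL MG-132 in DMSO 1:500 into every lysate, controls included. Add it fresh, and maintain that 20 µg/mL in dilution and binding buffers.
2. Pilot this against DMSO alone, since the precedent is a single Oct4 truncation and your receptor may not need it. Blot the complete bead suspension for FLAG and HA at zero and five hours. Final signal divided by initial signal should be near one for all three proteins. Otherwise, shorten binding or adjust the inhibitors.
3. Confirm that your DNA supports recruitment by the intact receptor, because half-site arrangement can matter.
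4. Either construct may change coactivator abundance. Divide bound HA by its own input, subtract that ratio for a coactivator-only lysate, and compare at similar FLAG recovery.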